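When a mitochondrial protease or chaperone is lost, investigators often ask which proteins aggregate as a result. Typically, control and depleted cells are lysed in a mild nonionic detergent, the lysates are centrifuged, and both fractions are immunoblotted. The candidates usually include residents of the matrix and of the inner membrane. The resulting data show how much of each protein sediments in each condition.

Such a pellet holds both resistant aggregates and material that is easily dispersed. For integral membrane proteins, the second kind can account for much of the signal, so a single mechanical step may reverse the conclusion.

To separate them, divide each concentration-matched lysate and sonicate one half while it is still in detergent, before centrifugation. Eight 5-second pulses on ice are a starting point. Spin both halves at 20,000 × g for 10–20 minutes at 4°C, restore the washed pellets to their lysate volume in buffered 8 M urea with 1% SDS, and load equal volumes. The insoluble share is pellet/(pellet + supernatant). Suitable power extracts SOD2 and VDAC but leaves a known aggregate sedimentable.

An increase that withstands sonication supports aggregation. One that disappears indicates sonication-sensitive material, which may be loose aggregates or poorly extracted membrane and is not necessarily folded correctly. Without the comparison, only reduced extractability can be claimed. The evidence covers few proteins and offers no correction factor, so both measurements should be made and reported for each target.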